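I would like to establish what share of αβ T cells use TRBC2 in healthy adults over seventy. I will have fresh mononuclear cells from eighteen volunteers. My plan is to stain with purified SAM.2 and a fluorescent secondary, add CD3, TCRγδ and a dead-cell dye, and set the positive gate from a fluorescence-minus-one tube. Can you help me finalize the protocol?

Settle the antibody before collecting data. Used indirectly, SAM.2 sometimes labels little over a third of healthy T cells, whereas JX1.1 labels nearly two-thirds. You could mistake that shortfall for an effect of age, and your control tube would show only background. The ranking has limited support and varies between labs, so check it on several healthy donors.

1. Add JOVI.1 to detect TRBC1 in the same tube. Verify that each secondary sees only its own primary and that the other antibodies leave JOVI.1 undimmed.
2. Among live CD3+TCRγδ− singlets, look for two separate clusters with few double negatives or double positives.
3. If TRBC1 is sharp but many cells carry neither stain, compare anti-TRBC2 reagents, including JX1.1. If you cannot switch, titration is worth trying, followed by a recheck.
4. Keep double negatives in the denominator, since normalizing to single positives leaves bias.

Reserve the TRBC1-negative fraction as a fallback, labeled as inferred, for healthy samples with two clean peaks. For your main protocol, adopt the validated pair that separates best.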